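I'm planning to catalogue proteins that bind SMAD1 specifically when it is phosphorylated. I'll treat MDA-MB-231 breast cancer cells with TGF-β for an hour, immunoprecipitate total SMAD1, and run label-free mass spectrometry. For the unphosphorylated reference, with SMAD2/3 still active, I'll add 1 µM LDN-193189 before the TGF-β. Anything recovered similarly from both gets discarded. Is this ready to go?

Look first at the reference, which is assumed to be empty because something was told to stop. Any activity that carries on gets treated as background. Reaching experiments have this trouble: people asked to stop compensating deliberately for a rotated cursor probably keep doing it a little, contaminating the measure of unconscious adaptation.

Your reference will contain phosphorylated SMAD1. Enrichment ratios will shrink, and a scarce, tightly binding partner might appear equally in both samples and be thrown away.

The dose you chose is enough to abolish phosphorylation driven by BMP, but it only dampens that driven by TGF-β. One unproven explanation is that inhibited ACVR1 still recruits SMAD1/5 for TGFBR1 to phosphorylate. Make the reference with 1 µM LDN-193189 plus 0.125–0.25 µM SB-431542, which removes what is left and mostly spares SMAD2. Titrate on small dishes first, and scale up with the lowest dose at which phospho-SMAD1/5 matches unstimulated cells and phospho-SMAD2 stays close to TGF-β alone.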